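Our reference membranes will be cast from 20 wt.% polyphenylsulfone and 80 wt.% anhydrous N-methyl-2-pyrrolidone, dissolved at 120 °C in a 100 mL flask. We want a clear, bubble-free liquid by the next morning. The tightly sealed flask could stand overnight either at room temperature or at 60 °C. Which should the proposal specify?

Reviewer's response. Water uptake overnight is the obvious concern, but the seal deals with it.

A warm rest can backfire when a polymer mixture loses miscibility with heat. Adding 10–15 wt.% Pluronic F127 to this system makes it two-phase from 20 °C to the solvent's boiling point, so that it must be chilled to about −16 °C and cast at room temperature.

That separation depends on the second polymer. Your two ingredients already total 100%, leaving just polyphenylsulfone in a good solvent, which stays dissolved when warm.

Specify 60 °C, as is customary, because the lower viscosity lets bubbles rise faster. Hold the closed flask there for about 12 hours, let it cool to your casting temperature, and cast normally.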